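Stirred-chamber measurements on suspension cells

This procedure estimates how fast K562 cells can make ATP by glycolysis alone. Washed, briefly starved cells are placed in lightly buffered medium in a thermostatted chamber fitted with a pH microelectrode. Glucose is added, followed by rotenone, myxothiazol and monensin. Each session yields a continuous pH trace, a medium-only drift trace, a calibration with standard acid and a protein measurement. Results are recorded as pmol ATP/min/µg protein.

1. Run two more aliquots from the same suspension, replacing glucose with glutamine in one and pyruvate in the other. Drug-treated cells can appear to produce acid without any sugar, and a drift trace cannot capture this.
2. Keep starvation, additions and reading times identical. The background may emerge only after the drugs, so the early trace is no substitute.
3. Subtract drift, convert pH slopes to protons using each medium's calibration, and express them per protein at one ATP per proton. Correcting for respiratory CO₂ removes nothing, because respiration is blocked.
4. Log the glucose result G, each apparent sugar-free capacity B, and B/G. This ratio shows how much of G is in doubt. About one sixth is plausible, but that is not established across cells or instruments.
5. Repeat any comparison using each session's G − B, and trust findings that hold both ways. Subtraction alone is unproven because glucose might alter the background.
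6. When absolute rates matter, sample lactate during the glucose and glutamine runs. With glucose, acid exceeding lactate by roughly B supports subtraction, whereas equal rates count against it.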